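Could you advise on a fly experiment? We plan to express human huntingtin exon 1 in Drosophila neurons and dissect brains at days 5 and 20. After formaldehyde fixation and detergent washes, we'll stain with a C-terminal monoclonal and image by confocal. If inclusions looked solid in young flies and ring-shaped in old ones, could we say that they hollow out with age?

You would be comparing material in possibly different states of assembly through one recognisable feature. If assembly hides that feature, the more affected group seems to have lost something it still has. Lipid-anchored proteins give a similar trap: they are identified by entering a detergent layer, yet when aggregated they partly stay behind and seem unanchored, probably because the lipid is buried.

Your C-terminal epitope could be hidden like that lipid. If older cores present less of it, you would underestimate their contents and report hollowing that never happened. For flies this is a suspicion, since the evidence comes from cultured cells and mouse tissue.

There, huntingtin ring staining depends on the clone. In fixed cells, one antibody can fill an inclusion that another only outlines, though nobody knows the molecular reason. Co-stain both ages with your monoclonal and a proline-repeat antibody from another species, without retrieval, alongside nontransgenic brains. Try several clones, and compare intensity profiles across the same inclusions. A filled centre would argue against both hollowness and general antibody exclusion, and point to differing epitope availability. If every clone gives rings, report only that those epitopes were detected at the rim.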